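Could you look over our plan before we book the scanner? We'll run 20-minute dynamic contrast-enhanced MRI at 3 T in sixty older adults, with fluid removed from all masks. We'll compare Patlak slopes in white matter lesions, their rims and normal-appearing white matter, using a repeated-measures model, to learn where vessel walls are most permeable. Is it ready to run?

You're measuring per volume of tissue, but asking about the walls inside it. Anything crossing a boundary arrives faster when there is more boundary to cross, so equally tight walls can give unequal rates.

Your slope, PS, approximates permeability times vessel surface. A rim rich in vessels could look damaged, while a lesion that has lost vessels could look healthier than it is.

Extract the intercept too, which is plasma volume (vp). Labs disagree on whether it rises or falls in lesions and rims, so check yours. Then report vp and the regional contrasts, with confidence intervals, both with and without vp as a covariate. An increase that survives suggests higher permeability. One that vanishes doesn't exclude it, because lesions can have fewer, wider vessels, holding more plasma per unit surface.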